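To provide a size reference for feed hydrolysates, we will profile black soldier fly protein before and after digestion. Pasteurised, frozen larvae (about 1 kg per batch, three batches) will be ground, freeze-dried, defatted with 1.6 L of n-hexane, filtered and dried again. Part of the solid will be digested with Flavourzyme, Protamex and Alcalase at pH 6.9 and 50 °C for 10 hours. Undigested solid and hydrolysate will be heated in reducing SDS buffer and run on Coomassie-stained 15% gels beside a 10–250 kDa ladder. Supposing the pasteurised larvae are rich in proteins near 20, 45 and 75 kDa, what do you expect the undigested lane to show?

The undigested lane will show whatever survives preparation and dissolves in hot reducing SDS, so the first thing to consider is whether defatting changes that population. Hexane dissolves fat well and proteins very poorly. Since you freeze-dry first and keep the filtered solid, there is no aqueous phase to carry protein away, and anything denatured or precipitated stays in your sample. To erase a major band, hexane would have to remove most of an abundant protein or make it insoluble in SDS, and neither is likely.

Pasteurisation may have aggregated some protein, but heating with SDS and reductant reverses most noncovalent and disulfide-linked aggregation. Cross-linked cuticle protein will remain partly insoluble, which should affect total recovery more than the main bands. Breakdown by larval proteases should also be minor, because the material is pasteurised and then kept mostly frozen or dry.

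I would expect clear bands near 20, 45 and 75 kDa, broadly alike across the three batches, over fainter bands and some background smear, perhaps with a little material in the well. On a 15% gel, the 20 and 45 kDa bands should resolve well, while the 75 kDa band will sit in the more compressed upper region and be sized less precisely. That lane is a suitable reference for the hydrolysate, where those bands should fade or disappear, leaving small peptides near the dye front or too small to be retained and stained.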